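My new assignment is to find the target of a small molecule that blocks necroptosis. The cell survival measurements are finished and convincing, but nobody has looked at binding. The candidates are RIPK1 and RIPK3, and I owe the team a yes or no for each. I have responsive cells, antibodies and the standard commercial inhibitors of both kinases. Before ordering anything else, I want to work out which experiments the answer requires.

What would let me say no? I need an assay in which a known binder responds. My instinct is a cellular thermal shift, and RIPK1 qualifies, with Nec-1s for mouse or GSK′481 for human. RIPK3 does not. I should expect its reference, GSK′872, to overlap with vehicle in either species, however potent it is. A flat curve for our molecule would then tell me nothing.

That same reference does stabilize and inhibit purified RIPK3, so species-matched kinase domains go on the first order. I will run dye-based melts with threefold dilutions from 30 µM, including 30 µM GSK′872. After cutting each trace beyond its peak, I will fit a Boltzmann sigmoid and subtract the vehicle midpoint. An ADP-detection kinase assay follows, with 1 µM GSK′872 marking complete inhibition. I can write “probably no” only if our molecule fails both tests while the reference passes.

The missing cellular shift is unexplained, and blots could overlook a small one. Should another ligand reproducibly move RIPK3 in my cells, I could adopt it as a control.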